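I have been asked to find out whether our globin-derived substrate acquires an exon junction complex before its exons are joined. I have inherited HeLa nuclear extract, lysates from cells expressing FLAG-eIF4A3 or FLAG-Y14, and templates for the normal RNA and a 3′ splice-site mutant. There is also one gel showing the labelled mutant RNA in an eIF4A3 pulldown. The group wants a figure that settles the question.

That gel leaves me two explanations, because eIF4A3 could be clamped on the exon or just riding on the stalled spliceosome. I need a wash that only the clamped form survives, and 1% Empigen BB should provide it.

Would I lose Y14, given its indirect hold on RNA? No, the locked eIF4A3–MAGOH–Y14 unit stays together in Empigen, so I can use both baits and skip UV.

I'll also make both templates with a 15-nucleotide first exon, which removes the deposition site 20–24 nucleotides upstream of the junction. The lysates must go in before the two-hour incubation, since these subunits barely exchange later. Then I'll immunoprecipitate each reaction in halves, one in mild buffer and one with Empigen from binding through the last wash. With 12% input on the gel, my recovery is 0.12 × (pulldown − tag-only)/input.

I'll believe in early deposition if both baits retain the full-exon mutant in Empigen, while the short mutant appears only with eIF4A3 in mild buffer. Our substrate may behave differently, so normal spliced mRNA will show me what the detergent costs in yield.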